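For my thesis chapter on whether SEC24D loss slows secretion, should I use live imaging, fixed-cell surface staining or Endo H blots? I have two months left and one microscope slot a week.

Use Endo H blots as your main evidence, since they measure ER to Golgi transport, where SEC24D acts, and need no microscope.

1. Spend two weeks piloting a synchronised cargo, using RUSH or pulse-chase, because steady-state blots don't give rates. Choose an N-glycosylated cargo that plausibly needs SEC24D, as other paralogues can compensate.
2. Run three or four independent experiments, sampling around 0, 15, 30, 60 and 120 minutes. Include undigested and PNGase F controls, confirm SEC24D loss, and plot the resistant fraction.
3. Keep the last fortnight for writing.

Use your slots for fixed surface staining, which becomes the main assay if your membrane cargo never gains Endo H resistance. If the blots show little effect, compare surface to total signal separately in high expressers, since paralogues may cope with modest loads and blots pool all cells. For soluble cargo, blot the medium instead. Live imaging is only worthwhile if it already works.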